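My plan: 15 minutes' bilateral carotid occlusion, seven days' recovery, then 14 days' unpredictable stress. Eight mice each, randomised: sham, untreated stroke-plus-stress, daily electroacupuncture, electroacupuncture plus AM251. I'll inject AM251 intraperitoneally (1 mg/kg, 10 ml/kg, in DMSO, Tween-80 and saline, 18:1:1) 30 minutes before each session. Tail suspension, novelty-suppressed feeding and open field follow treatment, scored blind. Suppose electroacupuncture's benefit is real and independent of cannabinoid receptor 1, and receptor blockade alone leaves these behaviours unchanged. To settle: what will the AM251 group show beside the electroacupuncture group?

If the benefit is independent of cannabinoid receptor 1 and blockade has no behavioural effect of its own, AM251 itself should leave the two electroacupuncture groups alike. However, only the AM251 group is injected, so the comparison also includes the vehicle.

The usual vehicle is DMSO, Tween-80 and saline at 1:1:18, giving 5% of each additive. That is generally tolerated, and neither it nor brief daily handling would be likely to erase a real benefit. The plan, however, specifies 18:1:1 in that order, which is 90% DMSO, 5% Tween-80 and 5% saline. At 10 ml/kg, this delivers 9 ml/kg of DMSO, or about 10 g/kg. A 25 g mouse would receive roughly 225 µl of DMSO before every session.

That dose is in the region of the acute intraperitoneal median lethal dose in mice, roughly 10 to 15 g/kg, and it would be repeated daily in animals already subjected to ischaemia and stress. Peritoneal injury, pain, haemolysis, lethargy and weight loss are likely, as are deaths. Sickness would reduce open-field movement, delay feeding and probably increase tail-suspension immobility, closely resembling a loss of the antidepressant effect.

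As written, the AM251 group will most likely look worse than the electroacupuncture group, if enough mice survive to be tested, and vehicle toxicity could be mistaken for dependence on the receptor. The ratio may simply be transposed, but it must be corrected before any dosing. Use 1:1:18 DMSO, Tween-80 and saline, with AM251 at 0.1 mg/ml, and give matching vehicle injections to the other groups. With that correction and the stated assumptions, the AM251 group should retain the benefit and resemble the electroacupuncture group.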